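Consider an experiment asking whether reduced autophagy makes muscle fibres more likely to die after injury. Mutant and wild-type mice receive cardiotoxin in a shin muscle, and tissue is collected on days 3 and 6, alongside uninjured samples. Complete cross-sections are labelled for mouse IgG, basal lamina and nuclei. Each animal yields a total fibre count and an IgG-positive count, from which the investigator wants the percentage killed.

IgG normally stays outside fibres and enters when the sarcolemma is breached. Among T fibres, suppose N are necrotic and L are permeable but alive. Both kinds stain, so

percentage positive = 100N/T + 100L/T.

Equating staining with necrosis therefore adds an error of 100L/T. This cancels from the difference between genotypes only if their leaky fractions match. When autophagy is attenuated, leakiness can span most of a section, so the error can dominate the comparison. Both populations internalise dystrophin, which consequently cannot separate the terms.

We need features that accompany death specifically. Dead fibres attract infiltrating cells and usually lose their regular form. Thus, scoring blind, estimate N from positive fibres with infiltrate. Estimate L from positive fibres with peripheral nuclei, no infiltrate, and normal shape and size for their genotype. Report 100N/T and 100L/T per mouse, listing doubtful cases apart.

This division makes a prediction. By day 6, territory assigned to L should contain full-sized, IgG-negative, peripherally nucleated fibres. Small fibres with central nuclei and embryonic myosin would contradict it. Test this, because support for survival comes from a single mouse line.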